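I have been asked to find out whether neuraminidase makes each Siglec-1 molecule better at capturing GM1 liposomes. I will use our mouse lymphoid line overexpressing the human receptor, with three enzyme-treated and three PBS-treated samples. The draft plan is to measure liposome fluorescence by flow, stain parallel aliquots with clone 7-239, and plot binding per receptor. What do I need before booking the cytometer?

Ordinarily I would divide liposome fluorescence by 7-239 fluorescence, but neuraminidase raises both on this line, so the ratio would conceal at least some of the gain I am after. Surface sialic acids hinder 7-239 despite its nanomolar binding, probably by sitting in the receptor's ligand site and obstructing the epitope.

I need clone 7D2, whose staining goes up only slightly after digestion. From each of the six samples I will take separate tubes for liposomes, 7D2 and 7-239, so the reagents cannot interfere with one another. The antibodies get 30 minutes at 4 °C. One more aliquot gets the lectin MAL-II, which will bind less if the enzyme has worked.

After subtracting background, I will divide each sample's liposome median by its 7D2 median, then compare enzyme with PBS. A small gain in 7D2 could be improved access or extra receptor. I will order 7D2 today, use it as the denominator, and plot approximate binding per receptor beside the raw liposome signal.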